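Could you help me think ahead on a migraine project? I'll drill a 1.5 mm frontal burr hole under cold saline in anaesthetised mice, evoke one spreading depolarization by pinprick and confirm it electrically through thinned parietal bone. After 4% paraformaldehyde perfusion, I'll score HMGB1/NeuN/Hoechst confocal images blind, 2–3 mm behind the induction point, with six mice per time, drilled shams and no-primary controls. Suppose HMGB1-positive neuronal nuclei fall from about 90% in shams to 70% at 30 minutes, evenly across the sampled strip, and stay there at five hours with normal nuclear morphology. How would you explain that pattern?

Loss of nuclear HMGB1 can reflect either neuronal stress or outright injury, so the first question is whether the pinprick wound could account for it. A prick damages tissue over roughly a few hundred micrometres. To explain this result, its influence would have to reach 2–3 mm within 30 minutes and affect about a fifth of neurons without weakening across the strip. Local damage or diffusing wound products should fade with distance. A depolarization wave, travelling at roughly 3 mm per minute, crosses the whole strip at full strength in about a minute. The wound is therefore an unlikely cause, and the shams account for drilling and anaesthesia.

Cell death is another possibility, but a single wave does not ordinarily kill neurons in well-perfused cortex. Normal nuclei and no further decline at five hours also argue against it, particularly if NeuN-positive cell density is preserved.

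The likeliest explanation is that one spreading depolarization triggered rapid, sublethal loss of nuclear HMGB1 in a subset of neurons, about 22% of those initially positive. The even distribution reflects the regenerating wave, and the plateau fits a brief episode of export followed by slow replenishment, without requiring continued release. Extracellular HMGB1 could then promote inflammatory signalling in neighbouring glia, although nuclear scoring alone cannot distinguish release from movement into the cytoplasm. The experiment can proceed as planned, with cytoplasmic HMGB1 examined in the same images.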